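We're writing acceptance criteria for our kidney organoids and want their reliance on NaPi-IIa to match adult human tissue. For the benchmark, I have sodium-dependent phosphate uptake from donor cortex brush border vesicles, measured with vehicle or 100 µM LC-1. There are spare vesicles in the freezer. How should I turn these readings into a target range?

Those readings would set your target roughly 20–40 percentage points too high, because LC-1 inhibits NaPi-IIb and NaPi-IIc along with NaPi-IIa. Rerun the spare vesicles with three parallel treatments: vehicle (V), the NaPi-IIa-selective compound BAY-767 (S), and LC-1 (P). Express each as uptake in NaCl minus uptake in KCl. Build your range from the donors' values of 100 × (V − S)/V. Also record 100 × (S − P)/V for NaPi-IIb/c and 100 × P/V for non-SLC34 transport. Assay organoid vesicles identically, or a batch relying mainly on NaPi-IIc could pass.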